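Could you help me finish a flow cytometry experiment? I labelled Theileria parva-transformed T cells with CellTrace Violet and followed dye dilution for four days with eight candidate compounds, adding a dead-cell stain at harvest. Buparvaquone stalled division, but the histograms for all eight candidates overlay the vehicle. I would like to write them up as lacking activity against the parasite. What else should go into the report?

Transformed T cells can divide on schedule for days despite losing about as much parasite as buparvaquone removes. Your histograms therefore show unchanged host proliferation and leave antiparasitic activity open.

Repeat all eight treatments with both controls, stain with DAPI and a parasite nuclear marker, and count parasite nuclei per cell by microscopy. Score at least 50 cells per condition in three experiments. Report 1 − (treated mean / vehicle mean), and call any reduction beyond three vehicle standard deviations a hit, however normal its histogram looks.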